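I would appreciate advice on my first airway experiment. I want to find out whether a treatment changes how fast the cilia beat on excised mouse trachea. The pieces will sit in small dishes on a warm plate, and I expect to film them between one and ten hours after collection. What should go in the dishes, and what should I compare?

Most people reach for saline or serum-supplemented medium. The first lets warm cilia stop within six hours, and the second adds cost and ill-defined ingredients. Use 150 mM NaCl plus 4.15 mM KCl, with 10 mM glucose because you will exceed two hours. The evidence so far, which is limited, shows frequency holding for twelve hours much as in complete medium. Keep the volume small, unstirred and at 37.5 °C. Since the beat quickens over the day even without treatment, judge each treated piece against untreated tissue from that mouse at that hour.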